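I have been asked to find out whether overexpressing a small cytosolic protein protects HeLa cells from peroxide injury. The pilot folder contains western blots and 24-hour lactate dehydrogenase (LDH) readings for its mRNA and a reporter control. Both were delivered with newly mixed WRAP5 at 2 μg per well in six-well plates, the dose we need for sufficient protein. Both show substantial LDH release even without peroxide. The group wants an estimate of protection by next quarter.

I cannot estimate protection cleanly while delivery itself is damaging membranes. Subtracting the background would still leave me studying injured cells, and I cannot lower the dose. I can change particle age, though. WRAP5:mRNA stored assembled for a month or more can become much gentler and still express well.

I will formulate both transcripts now at charge ratio 5, which takes 3 nmol of peptide per microgram. Using equal volumes in 5% glucose, I will add mRNA to peptide, wait 30 minutes, sonicate for five and store at 4 °C, saving unmixed stocks.

The evidence is limited to a reporter, so next month I will confirm 50–90 nm diameters by light scattering and compare aged with fresh particles on one plate and blot per transcript. Cells get four serum-free hours, then 10% serum. At 24 hours, percent toxicity is 100 × (treated − untreated) ÷ (fully lysed − untreated).

The peroxide work starts once toxicity is well under 20% with adequate expression. If both signals vanish, I will suspect lost material.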